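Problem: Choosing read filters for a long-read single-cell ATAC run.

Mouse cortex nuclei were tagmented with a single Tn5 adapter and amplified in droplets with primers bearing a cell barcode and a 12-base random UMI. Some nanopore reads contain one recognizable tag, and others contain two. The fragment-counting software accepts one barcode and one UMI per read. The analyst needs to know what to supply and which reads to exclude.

Explanation: Most reads with two tags should carry the same UMI twice, and these are normal products. Independent priming would predict a match probability of 4^(−12), making them look like artifacts. However, each strand has complementary adapters. These probably pair into a brief hairpin, letting an untagged 3′ end copy the strand's own 5′ tag without duplicating the insert. Matches persist through droplet cycling, and rejecting them can cost about half the usable reads.

Procedure:

1. Extract the tags at both ends and reverse-complement one.
2. Correct the two cell barcodes against each other. Hold back pairs that cannot be reconciled, as they may be chimeric.
3. Make a histogram of edit distances between each read's UMIs. Look for a tall peak at zero, an error shoulder, and a low, broad peak around 7–8.
4. Shuffle UMIs among reads within each cell, and place a cutoff between the peaks that admits few shuffled pairs. Exact comparison is too strict, because true copies of length L agree with probability about (1−e)^(2L). At a per-base error rate e of 2%, that is 62% here.
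5. Retain matched, unmatched and single-barcode reads. Build a consensus UMI only for matched reads. For unmatched reads, where a second primer tagged the other end, record both UMIs separately.
6. Collapse duplicates by cell barcode and insertion coordinates. Count the UMIs within duplicate groups before letting the software rely on them, because repriming can introduce new ones.

Checks: Matching should greatly exceed the shuffled background, and the unmatched peak should resemble that background. Matched reads should have varied UMIs and align once. An insert followed by its reverse complement is a separate, artifactual product. If matches are scarce, inspect orientation and extraction first.

Limits: Roughly four matches in five dual-barcode reads is a guide from one platform, so measure your own split. The mechanism is inferred from read structure and does not apply to two different adapters or independently ligated UMIs.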